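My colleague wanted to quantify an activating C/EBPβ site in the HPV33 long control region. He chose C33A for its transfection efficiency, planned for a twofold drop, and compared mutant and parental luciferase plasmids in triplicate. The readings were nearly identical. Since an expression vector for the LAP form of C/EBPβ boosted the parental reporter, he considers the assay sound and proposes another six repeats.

Picking a convenient line and assuming a twofold effect is common practice, but it presumes that the cells can activate through the site. C33A apparently does this poorly. A ratio near 1 is the expected outcome there, even for mutations that cut activity about fourfold in HeLa. Its shortage of the SWI/SNF subunits BRM and BRG1 is a plausible, untested cause. Further repeats cannot reveal a contribution that is missing.

The LAP result does not validate the assay either, because excess LAP may reach the promoter by an indirect route.

He should spend those plates comparing C33A with HeLa, adding primary keratinocytes if he can. Each needs both plasmids and a known activating-site mutant, across 25 to 200 ng per well in 96-well format with constant normalizer. He should compare areas under the normalized curves within each cell type and confirm lost binding by gel shift. Lost binding plus a decrease confined to responsive cells would establish cell-type dependence.

This check matters because results from other groups are mixed, and the HPV33 evidence in keratinocytes and U2OS is weak.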